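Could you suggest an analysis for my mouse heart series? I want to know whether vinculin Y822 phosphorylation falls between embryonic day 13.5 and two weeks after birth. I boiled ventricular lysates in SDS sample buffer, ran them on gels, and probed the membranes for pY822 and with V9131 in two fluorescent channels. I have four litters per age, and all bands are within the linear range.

Dividing phospho-signal by total signal is standard, but it misleads when the total antibody misses the modified protein. That happens in fixed developing heart, where V9131 fails to label cytoplasmic pY822 puncta, possibly because of conformation. Your samples were boiled in SDS, so both pools are unfolded and the ordinary ratio applies.

Subtract local background, divide each pY822 band by the V9131 band in its lane, and compare ages using litters as replicates. Include a common reference lysate across membranes, and report the result as relative phosphorylation.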